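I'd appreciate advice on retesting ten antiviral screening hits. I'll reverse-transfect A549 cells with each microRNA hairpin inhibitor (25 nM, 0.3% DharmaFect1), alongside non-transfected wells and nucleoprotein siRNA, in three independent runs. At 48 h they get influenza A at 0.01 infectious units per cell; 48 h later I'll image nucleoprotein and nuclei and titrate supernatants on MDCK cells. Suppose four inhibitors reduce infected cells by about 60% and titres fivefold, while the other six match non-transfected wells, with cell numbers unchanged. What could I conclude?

Hairpin inhibitors are synthetic RNAs delivered in cationic lipid, and either component can stress cells or trigger antiviral defences, which non-transfected wells alone would not control for. However, your six inactive inhibitors carry the same lipid and the same RNA chemistry at the same dose. A general transfection effect would have suppressed infection in those wells too, so it cannot explain the other four. Unchanged cell numbers also argue against toxicity.

You can conclude that four hits are confirmed as sequence-dependent inhibitors of influenza A replication in A549 cells, reducing both spread and infectious yield, while six did not confirm under these conditions. The four targeted microRNAs are good candidates for proviral host factors.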